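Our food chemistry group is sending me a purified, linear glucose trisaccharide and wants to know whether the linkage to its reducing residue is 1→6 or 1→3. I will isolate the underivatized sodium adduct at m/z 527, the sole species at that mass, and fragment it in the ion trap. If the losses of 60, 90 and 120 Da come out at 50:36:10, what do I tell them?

A 1→6 linkage can show an enlarged 90 Da loss when the ion is made by cutting a 3-arm from a branching residue as the final step. This sugar is a straight chain, so there is no such arm to cut, and the customary comparison holds. I expect about 5:3.5:1 for 1→6, or a 90 Da loss at least five times either other loss for 1→3. The supposed readings scale to 5:3.6:1. On that spectrum alone, I will tell them that the linkage is 1→6.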